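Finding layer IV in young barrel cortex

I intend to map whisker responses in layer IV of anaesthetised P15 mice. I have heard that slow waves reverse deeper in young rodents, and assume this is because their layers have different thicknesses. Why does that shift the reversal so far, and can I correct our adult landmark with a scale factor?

Scaling will not fix it. In urethane-anaesthetised rat hindlimb cortex, layer thicknesses are similar, yet the reversal lies near 400 µm in adults and 750–900 µm in pups. Upper- and middle-layer excitatory currents contribute little to juvenile delta. Why is less certain: immature pathways are a good candidate, though stronger anaesthetic suppression could also explain it.

Mouse barrel cortex might differ. Profile two or three P15 mice under your anaesthetic with a dyed, full-depth probe and distant reference. Match the reversal to shrinkage-corrected sections, then target the depth containing the barrels.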